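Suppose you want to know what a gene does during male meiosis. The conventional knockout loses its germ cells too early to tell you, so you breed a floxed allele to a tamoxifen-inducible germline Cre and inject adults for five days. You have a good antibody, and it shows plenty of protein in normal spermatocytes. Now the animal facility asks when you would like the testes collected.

Many of you will say a month, so that division can dilute the protein. But proteins are also degraded, and a spermatocyte can lose its supply in days without dividing. If it then dies, and the deficient cells behind it arrest, who is left after a month? You are left with cells that escaped deletion, and they look reassuringly normal.

So run a pilot at zero, two, four, six and eight days after the final injection. On staged sections, count your target cells per tubule in mutants and tamoxifen-treated controls. Co-stain to find the fraction lacking the protein. Multiply count by fraction, and you have the number of cells you can actually study.

Now take the earliest day when most target cells are negative and their number is still close to control. Please resist holding out for perfect depletion, because the cells may be gone by then. Day two is a fair guess, though it rests on little evidence. If your counts hold and depletion keeps improving, sample later. Whichever day wins, confirm depletion in every mouse.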